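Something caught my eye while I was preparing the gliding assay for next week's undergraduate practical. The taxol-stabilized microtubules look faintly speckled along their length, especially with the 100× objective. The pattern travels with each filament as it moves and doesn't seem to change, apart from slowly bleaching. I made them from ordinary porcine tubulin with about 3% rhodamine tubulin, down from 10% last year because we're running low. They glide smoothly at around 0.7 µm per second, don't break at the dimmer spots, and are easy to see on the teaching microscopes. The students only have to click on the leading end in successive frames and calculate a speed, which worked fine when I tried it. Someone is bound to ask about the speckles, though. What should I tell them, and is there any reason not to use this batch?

Your batch is fine, so go ahead and use it. Speckles are expected at 3% labelling, and smooth gliding without breakage is just what you want.

You could tell the students: "Only about three in every hundred tubulin building blocks carry a dye, and they join the microtubule at random. Some stretches get more by chance and look brighter. They are locked into the structure, so the pattern travels with it."

For anyone who wants the numbers:

1. A microtubule has about 1,600 dimers per micrometre, so the smallest stretch the microscope resolves, roughly 250 nm, holds about 400.
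2. At 3%, that stretch averages 12 labelled dimers, give or take 3 or 4, so brightness varies by nearly 30%.
3. At last year's 10%, it averaged 40, give or take 6, or only 15%, which looks much smoother.

The 100× objective probably shows it best because its higher numerical aperture averages over a shorter stretch. Researchers use the same effect deliberately in fluorescent speckle microscopy.

Have students close the shutter between recordings, as there is less signal to spare before bleaching matters. Anyone who finishes early can track a bright speckle as well as the leading end. Matching speeds show that the whole filament is sliding, rather than growing at the front and shrinking at the back.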